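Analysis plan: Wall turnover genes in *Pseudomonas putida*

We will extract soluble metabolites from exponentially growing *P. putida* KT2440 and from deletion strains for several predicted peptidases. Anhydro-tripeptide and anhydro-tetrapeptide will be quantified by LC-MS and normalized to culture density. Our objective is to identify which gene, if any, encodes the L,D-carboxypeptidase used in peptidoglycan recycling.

Both planned analytes originate in the wall, so a shift toward tetrapeptide need not mean failed recycling. In *Acinetobacter baumannii*, losing the transpeptidase LdtAb causes that shift too, but UDP-MurNAc-tetrapeptide accumulates with loss of the carboxypeptidase ElsL and not with loss of LdtAb alone. We will therefore measure this precursor in every extract, with UDP-MurNAc-pentapeptide as the detection control. Because the distinction may not carry over to *Pseudomonas*, it will only direct follow-up. Strains accumulating the precursor will proceed to import blocking and purified-enzyme assays. Shifted strains without it will remain unassigned until their walls are profiled.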